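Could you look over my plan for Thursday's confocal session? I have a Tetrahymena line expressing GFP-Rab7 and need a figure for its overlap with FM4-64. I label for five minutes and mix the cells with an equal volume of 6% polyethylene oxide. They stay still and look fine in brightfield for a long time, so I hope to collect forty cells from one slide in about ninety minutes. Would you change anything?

Yes, choose your cells in the FM4-64 channel. Mounted Tetrahymena increasingly develop apparent multivesicular phagosomes, especially in polyethylene oxide, and a healthy brightfield appearance does not rule them out. They concentrate dye and could push overlap either way, depending on whether they carry Rab7.

Turn off the GFP display and focus through each candidate, looking for large labeled bodies with smaller vesicles inside. Acquire and analyze only cells with few or none, using a cutoff chosen beforehand. Spread your forty cells across several fresh mounts. The size of the bias is unmeasured, so record rejections and plot overlap against minutes since mounting.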